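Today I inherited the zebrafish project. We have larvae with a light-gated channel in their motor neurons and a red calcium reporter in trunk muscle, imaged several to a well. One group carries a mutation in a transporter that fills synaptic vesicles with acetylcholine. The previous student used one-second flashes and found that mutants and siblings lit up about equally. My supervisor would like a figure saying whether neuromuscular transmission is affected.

Equal brightness after a flash is not enough for me to call transmission normal. In C. elegans, severe loading defects can leave the muscle calcium peak intact, probably because muscle compensates by becoming more excitable. The weakness emerges under sustained drive, so I need longer recordings.

I will take a baseline and pilot about two minutes of stimulation. After subtracting any offset from the blue light, I will compute N(t) = ΔF(t)/ΔF(peak) for every well. Plotting mutant minus sibling curves should show whether the mutants fade sooner. Mean N(t) over a late window will give me one number per well, compared across at least three clutches.

I do not know that the worm pattern or timing carries over to fish. I will therefore choose the window using siblings and a control with known impaired release, then fix it and check it on fresh larvae. Fish lacking the channel will reveal light artefacts. Peak size and timing stay in the figure, because feeble or slow responses can seem sustained once scaled. Any mechanistic claim will need electrophysiology.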